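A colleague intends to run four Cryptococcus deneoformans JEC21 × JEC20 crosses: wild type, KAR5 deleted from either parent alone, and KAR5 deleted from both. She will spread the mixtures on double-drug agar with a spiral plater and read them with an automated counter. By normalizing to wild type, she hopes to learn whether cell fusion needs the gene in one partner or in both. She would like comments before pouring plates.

The four crosses are well chosen, but the counter cannot answer her question. When both parents lack KAR5, colonies drop to around a third of wild type even though tube-joined cells fuse about as often as usual. She would read that as a fusion defect. One-mutant crosses also give lower counts, and whether their pairs fuse normally is unsettled, so she should score those directly too.

I recommend labeling one parent in every cross with Nop1-GFP and starting all four together on V8. After 24 hours she should examine about 100 tube-joined pairs per cross, recording the fraction with signal on both sides. If she plates the tagged strains, each parent must resist only one drug, with the tag's marker included.

She should not convert any mismatch into a survival rate. Loss after fusion is one possibility, and reduced pairing is another that this score would miss.

She can keep the automated counts as a measure of yield, and should assign a fusion defect only to crosses with reduced mixing.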